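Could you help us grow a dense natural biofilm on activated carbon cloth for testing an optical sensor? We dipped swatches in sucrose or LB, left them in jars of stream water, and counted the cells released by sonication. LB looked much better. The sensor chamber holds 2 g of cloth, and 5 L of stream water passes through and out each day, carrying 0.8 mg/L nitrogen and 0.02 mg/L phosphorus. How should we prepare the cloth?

Try sucrose at 24 mg per dry gram. Your jars probably exhausted their minerals, but the chamber keeps importing them. Multiplying concentration by flow and eight days, then dividing by cloth mass, gives 16 mg nitrogen and 0.4 mg phosphorus per gram, against a need near 1.2 and 0.26 mg. On granules, retained sucrose can then beat LB severalfold, with a short-lived maximum around day eight. Cloth and stream water may behave differently, so verify uptake by dissolved organic carbon loss and compare both soaks in flowing chambers before testing the sensor.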